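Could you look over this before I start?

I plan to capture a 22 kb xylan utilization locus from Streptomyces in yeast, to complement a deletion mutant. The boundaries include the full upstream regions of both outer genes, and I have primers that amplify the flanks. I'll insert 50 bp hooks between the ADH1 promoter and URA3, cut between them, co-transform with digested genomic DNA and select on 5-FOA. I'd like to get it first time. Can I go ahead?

A clipped promoter is the first thing I'd normally fear in a complementation construct, but your boundaries take care of that. I am less comfortable with having the recognition sequences housed inside the device that eliminates empty products. With that sort of arrangement, the device sets their size, whether or not that size is enough for recognition to succeed. It may then reject failures very efficiently while you obtain almost no successes.

Your cassette stops working beyond an insertion of roughly 130 bp, hence the 50 bp hooks. Some clusters come out with these, but others don't despite repeated effort, probably because the hooks recombine too seldom. You could lose weeks remaking perfectly good spheroplasts and DNA.

Since you can amplify the flanks, take about 1 kb from each and put them on opposite sides of the entire cassette. Keep their chromosomal order and orientation, and make sure that both are on the genomic restriction fragment. Between promoter and URA3, leave only a short linker with a unique site, and cut there. The arms needn't be at the tips to work, and 5-FOA will still remove cells that close the vector empty.

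The evidence is modest, but I'd make this your first attempt. Use 0.1–0.2 µg vector with 2–4 µg genomic digest, select for the backbone marker on 1 mg/ml 5-FOA, and check both ends and the middle by PCR.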